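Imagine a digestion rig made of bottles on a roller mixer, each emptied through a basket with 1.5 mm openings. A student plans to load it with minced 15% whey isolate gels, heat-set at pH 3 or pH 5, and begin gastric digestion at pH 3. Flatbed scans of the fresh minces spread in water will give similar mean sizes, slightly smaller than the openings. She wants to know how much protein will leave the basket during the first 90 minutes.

**1. Do matching scans imply matching passage?**

No. With tumbling, pH 5 mince passes completely, while pH 3 mince leaves roughly a fifth of its nitrogen behind from 30 to 90 minutes. Clumping is one possible reason. Rolling may give different figures, so she must check.

**2. What should she measure?**

She should drain duplicate digests at each time, including early ones, give each the same small water rinse, and weigh filtrate aliquots promptly. Percentage passage is 100 × (filtrate nitrogen − nitrogen in an enzyme-and-fluid blank) ÷ fresh mince nitrogen. If this falls below the scans' prediction, she can try photographing undisturbed digesta in its own fluid, sizing clumps whole.

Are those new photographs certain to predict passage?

No. They have not been shown to do better, so they also need checking against the basket. Filtrate nitrogen measures passage whatever causes the retention.

**3. Which result should she report?**

Scans suffice for conditions and times where they match the basket. Otherwise she should report measured passage, stating the rolling speed and pH conditions.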